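Evidence is often tougher than the thing it came from, because an instrument may need only a remnant to read.

A spider can sit for years in strong ethanol on a shelf and still yield thousands of gene sequences from its RNA. Drying probably slows the decay, and software can join the overlapping pieces that remain.

Bacteria in ethanol-preserved milk can keep enough DNA for detection even after an enzyme is added to destroy the host's. The reason is unknown, but in both cases, assuming the worst would mean passing up a workable method.

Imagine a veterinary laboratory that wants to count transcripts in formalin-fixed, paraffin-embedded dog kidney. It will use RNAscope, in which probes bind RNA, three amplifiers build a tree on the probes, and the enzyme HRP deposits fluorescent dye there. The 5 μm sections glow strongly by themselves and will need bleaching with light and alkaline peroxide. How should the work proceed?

Once more, something that looks perishable faces rough treatment, and instinct says to bleach before the probes go on. But the trees may be this assay's durable remnant. In human kidney tumor they survive well enough to give countable spots, whereas bleaching first impairs staining, probably by breaking down RNA. The spider's RNA, after all, never faced alkali. In dog tissue, too, an early bleach may make expressing cells look empty.

The laboratory should bleach after the third amplifier and before any HRP or dye, using fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in phosphate-buffered saline for 30 minutes on a lightbox, then rinsing well. With slender evidence from another species, it should first compare bleached and unbleached control sections, looking for less glow and undiminished spot counts.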